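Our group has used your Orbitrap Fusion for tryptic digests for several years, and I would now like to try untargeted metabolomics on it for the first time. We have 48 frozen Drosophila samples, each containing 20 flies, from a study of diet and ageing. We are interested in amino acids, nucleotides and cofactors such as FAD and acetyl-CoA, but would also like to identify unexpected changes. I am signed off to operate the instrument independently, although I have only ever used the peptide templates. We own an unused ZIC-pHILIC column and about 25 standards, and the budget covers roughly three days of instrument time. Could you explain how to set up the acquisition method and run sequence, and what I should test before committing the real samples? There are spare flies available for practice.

I'd quantify from full scans of every sample and collect MS2 for identification on a pooled extract. Allow one day for practice and two for the study.

1. Homogenise each sample in 500 µL of cold 40:40:20 acetonitrile, methanol and water, ideally with labelled amino acids. Spin, pool 30 µL of each for QCs, and store aliquots at -80 °C.

2. Use 20 mM ammonium carbonate, about pH 9.2, against acetonitrile. For a 150 × 2.1 mm column, run 150 µL/min, from 80 to 20% acetonitrile over 20 minutes, then re-equilibrate for at least eight. Inject 2 µL from a 4 °C tray. You need an analytical flow LC and the HESI source.

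3. Start at +3.5 and -2.8 kV, sheath gas 35, auxiliary gas 10 and transfer tube 300 °C. Acquire m/z 70 to 1000 at 60,000 with polarity switching, checking for ten points per peak in each polarity.

4. Build MS2 methods afresh, because peptide templates reject singly charged ions. Use one polarity per run, 15,000 resolution, stepped HCD at 20, 40 and 60, and five seconds of dynamic exclusion. Fix the first mass near m/z 85, since the Fusion's Orbitrap HCD scans can lose fragments above roughly five times that value. Add pooled injections starting at 50 for precursors below 250, to catch small amino acid fragments.

5. On the practice day, calibrate both polarities and run the standards, alone and spiked into fly extract. Not every lab sees that fragment loss, so compare FAD and acetyl-CoA with MS2 first masses of 50, 85 and 170, and give large precursors their own higher start if their heavy fragments strengthen. Run a dilution series to choose the loading, then six replicates, aiming for CVs below 15%. Reinject the next morning to check stability.

6. For the study, run an extraction blank, eight conditioning QCs, then samples randomised in blocks balanced for diet and age, with a QC every six. Finish with pooled MS2, standards and a blank. That is about 39 hours, so load thawed aliquots twice daily to protect acetyl-CoA.

If ATP tails badly, suspect metal surfaces and try 5 µM medronic acid in the aqueous buffer.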